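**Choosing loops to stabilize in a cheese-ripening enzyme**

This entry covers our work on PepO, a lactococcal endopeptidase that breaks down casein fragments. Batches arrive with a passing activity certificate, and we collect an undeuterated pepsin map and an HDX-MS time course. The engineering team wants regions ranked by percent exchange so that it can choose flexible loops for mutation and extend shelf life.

The activity certificate matters here, because it means the analyte can cut protein chains, possibly including its own. Ranking regions requires a fully deuterated control, and neither 6 M guanidine nor a preference for short substrates guarantees protection during its preparation. A good candidate loop could drop out of the ranking because its control peptide was destroyed.

1. **Inhibit one aliquot before denaturing it.** Begin with a 13-fold molar excess of a tight-binding active-site inhibitor for 30 minutes at 25 °C, and confirm by assay. Later adjustments to digestion cannot undo cleavage.
2. **Give a matching aliquot solvent alone.** A covalent inhibitor can remove the catalytic peptide from its usual mass. This aliquot provides that value if the peptide survives, and reveals what inhibition rescues.
3. **Deuterate both.** Use 6 M deuterated guanidine with reductant for about three hours at 25 °C. Match the labeling deuterium fraction so that the maxima apply to your samples.
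4. **Process them like the time course.** One suitable quench is pH 2.5 with 2 M guanidine and 20 mM DTT. Identical handling keeps back-exchange comparable.
5. **Compare intensities with the undeuterated map.** Rescued peptides containing primary or secondary target residues indicate self-cleavage. Losses from both aliquots suggest incomplete inhibition, aggregation or altered pepsin digestion. Shared peptides should have matching centroids.
6. **Investigate unclear losses.** Search an undeuterated mock control without cleavage restrictions to find new termini.
7. **Calculate and rank.** Use 100 × (m − m0)/(mFD − m0), where m is the labeled centroid, m0 the undeuterated centroid and mFD the control centroid. Vulnerable peptides take mFD from the inhibited aliquot.
8. **List peptides lacking a control separately.** Their uncorrected uptake supports comparisons between states but does not belong in the corrected ranking.

Support for this procedure is qualitative and comes from one other enzyme. The mechanism, extent of loss and required dose remain unsettled, so let step 5 decide whether PepO is affected. Catalytically dead variants need only the ordinary control.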